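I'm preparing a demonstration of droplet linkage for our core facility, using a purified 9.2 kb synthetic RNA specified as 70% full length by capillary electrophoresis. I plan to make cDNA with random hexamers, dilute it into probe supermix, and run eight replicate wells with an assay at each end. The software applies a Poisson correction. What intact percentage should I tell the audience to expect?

Look at what each instrument actually receives. One measures the original molecules, while the other gets replicas that have been free to mix and separate. A set of replicas can contain every part of the original and still lose the record of which parts belonged together.

Your hexamers prime all along the RNA, so the two end targets will often lie on different cDNAs when the droplets form. Poisson correction removes accidental pairings but can't restore lost ones. Be prepared for a figure well under 70%, possibly 30% or less, with all eight wells agreeing nicely. Your audience might decide that the RNA had degraded or that its specification was wrong.

I wouldn't promise a number, because this varies between labs and the reason isn't known. Both RT-ddPCR formats can show fragmentation that isn't there. Your best prospect is to load the RNA directly into a one-step reaction, let reverse transcription happen within the droplets, and keep the Poisson correction. With two targets on purified synthetic RNA, that can land only a little below electrophoresis, even around 9 kb. Rehearse with a single thawed aliquot divided among fresh electrophoresis, one-step and your hexamer protocol, and demonstrate the workflow that comes close to the known integrity in your hands.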